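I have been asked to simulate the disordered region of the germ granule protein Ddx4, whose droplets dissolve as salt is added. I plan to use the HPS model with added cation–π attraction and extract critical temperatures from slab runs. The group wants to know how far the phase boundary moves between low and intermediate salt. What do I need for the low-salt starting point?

I need to know whether the critical temperature, Tc, responds to charge at all. For full-length FUS in this model, deleting the Coulomb term leaves Tc statistically unchanged and doubling it does little, although real FUS droplets dissolve at intermediate salt. Quadrupling it raises Tc by about 4% and supplies the low-salt FUS reference.

Whether Ddx4 shares that insensitivity is unproven, so I'll run replicate slabs with the term off and at standard weight. If deletion clearly lowers Tc, I'll keep the standard weight. If nothing changes, I'll start with four times the Coulomb prefactor, at the same screening length.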